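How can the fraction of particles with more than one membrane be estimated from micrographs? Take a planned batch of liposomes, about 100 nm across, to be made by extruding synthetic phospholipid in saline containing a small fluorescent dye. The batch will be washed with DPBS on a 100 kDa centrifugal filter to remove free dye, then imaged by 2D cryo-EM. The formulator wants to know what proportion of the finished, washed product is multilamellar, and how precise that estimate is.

A cryo-EM image is a projection, so each pixel combines contributions from everything along the beam's path through the ice. A particle can be classified when its features stand out from whatever else lies on that path.

This becomes a difficulty in human plasma washed on a 100 kDa filter. On the strength of limited visual examination, that material gives a highly granular background with discernible VLDL and indistinct LDL, and size exclusion chromatography is preferred for imaging its vesicles and VLDL. This batch, however, is made from synthetic phospholipid in saline. It contains no plasma protein or HDL to crowd the image, and no LDL to be hidden or lost. The usual direct count applies, and it follows from the geometry.

1. The beam travels farthest through a membrane where it grazes the edge. Each closed bilayer therefore projects as a ring, and nested bilayers give nested rings. Vitrify the washed batch and record fields across several grid squares, keeping grids by the normal criteria for good ice.

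2. Each complete outer ring represents one liposome. Count all that lie wholly within the fields, and call the total N.

3. A liposome with one or more concentric membranes inside its outer membrane is multilamellar. Call the number of these M.

4. Each scored liposome either has this property or lacks it, so M follows a binomial distribution for independently sampled particles. The estimated proportion is p = M/N.

5. The variance of M is estimated by Np(1 − p). Dividing by N squared and taking the square root gives the standard error of p, which is √[p(1 − p)/N].

6. That error is greatest at p = 0.5, where it equals 0.5/√N. A count of 400 therefore holds it to 2.5 percentage points or less.

Image the filter-washed batch as planned, score 400 liposomes, and report M/N with its standard error.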